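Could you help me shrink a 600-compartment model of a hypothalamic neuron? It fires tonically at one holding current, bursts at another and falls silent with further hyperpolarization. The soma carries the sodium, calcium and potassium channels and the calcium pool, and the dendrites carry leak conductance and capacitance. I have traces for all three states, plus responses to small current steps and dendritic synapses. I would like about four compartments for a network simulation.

An ordinary branch collapse with an area correction suits this cell. Collapsing can remove a firing mode when that mode depends on separate spike generators in the soma and dendrites, because the shortened tree couples them too tightly. Such models may need a long, thin, active compartment to restore the distance. Your dendrites have only leak and capacitance, so there is no second generator to keep apart. What you need to preserve is their load and filtering.

1. Copy the soma unchanged, including its channels and calcium pool.
2. Divide the dendrites into proximal, middle and distal groups of branches.
3. Replace each group with a cylinder of radius √(Σrᵢ²) and length Σ(lᵢrᵢ)/Σrᵢ, where rᵢ and lᵢ are the radii and lengths of the merged branches. Connect the cylinders in order, directly to the soma.
4. Calculate C as the original dendritic area divided by the new dendritic area. Multiply dendritic specific capacitance and leak density by C.
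5. Replay your small current steps and compare input resistance and the charging curve. If they differ, adjust the grouping or passive parameters before touching any somatic channel.
6. Run all three holding currents. Compare tonic rate, burst duration, the interval between bursts and the currents at which the cell changes state. Passive load can shift those transitions, so revisit the previous step if they are off.
7. Place each synapse on the cylinder that best matches its original electrical distance from the soma, and compare the size and rise time of its somatic response.

Once those comparisons agree to the accuracy your network needs, use the four-compartment cell as it stands.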